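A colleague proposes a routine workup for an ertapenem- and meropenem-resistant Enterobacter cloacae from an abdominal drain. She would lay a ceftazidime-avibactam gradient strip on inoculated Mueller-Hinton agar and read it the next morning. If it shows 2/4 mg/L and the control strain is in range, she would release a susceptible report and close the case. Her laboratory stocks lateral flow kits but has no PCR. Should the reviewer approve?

The workup needs a direct test for metallo-β-lactamases (MBLs), enzymes that escape avibactam. Phoenix and broth microdilution both call some Enterobacterales susceptible despite a working MBL, and extra zinc exposes resistance in most of those isolates. Whether zinc limits strips on agar is unsettled, but if it does, her report could steer treatment toward an ineffective drug even with the control in range.

She should first run a lateral flow assay covering NDM, VIM and IMP. A negative permits normal reporting, within the kit's coverage. A positive means flagging the result as unreliable and calling the treating team.

She should then check a positive isolate's activity. This takes two tryptic soy broth suspensions, with and without 5 mM EDTA, each incubated for four hours with a 10 µg meropenem disk. The disks then spend 18 hours on an E. coli ATCC 25922 lawn. Little or no inhibition without EDTA, and a gain of 5 mm or more with it, indicates an active MBL. The flag stays either way.

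Approve the workup once these steps are added.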